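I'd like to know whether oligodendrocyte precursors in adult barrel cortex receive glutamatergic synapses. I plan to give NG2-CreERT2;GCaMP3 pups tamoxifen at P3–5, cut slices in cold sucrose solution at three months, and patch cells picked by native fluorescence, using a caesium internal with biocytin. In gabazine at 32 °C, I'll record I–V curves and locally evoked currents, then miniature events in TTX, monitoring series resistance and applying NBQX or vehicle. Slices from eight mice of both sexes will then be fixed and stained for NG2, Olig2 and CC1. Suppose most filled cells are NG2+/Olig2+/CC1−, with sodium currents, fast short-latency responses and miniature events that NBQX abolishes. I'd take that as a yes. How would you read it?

The claim requires both that the recorded cells are precursors and that their currents arise at synapses. Tamoxifen at P3–5 labels precursors whose descendants include mature oligodendrocytes by three months, along with pericytes and possibly occasional neurons. Fluorescence alone therefore cannot establish identity, and a neuron would also show sodium currents and miniature events. Biocytin filling resolves this, because NG2 and Olig2 together, without CC1, argue strongly against all three alternatives. Dim resting GCaMP3 fluorescence could bias which cells are chosen, but that would affect an estimate of prevalence rather than the existence of input.

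Evoked inward currents could reflect a stimulus artefact, potassium accumulation, glutamate transport or spillover from neighbouring synapses. The first three do not explain discrete, NBQX-sensitive events recorded without stimulation in TTX. Spillover or ambient glutamate could activate the same receptors, but should give slower or sustained currents. A precursor with receptors but no synapses would therefore be unlikely to show both fast, short-latency responses and fast miniature events, which point to vesicles released very close to its membrane.

Currents conducted from a neighbouring neuron are also implausible, since these precursors are not appreciably coupled to neurons, and such coupling would slow and attenuate events. Gabazine removes fast GABAergic input. Rundown or worsening access could mimic drug block, but the vehicle recordings and series resistance monitoring cover both. Calcium buffering by GCaMP3 offers no evident way to create synaptic currents, and slicing is more likely to sever inputs than to generate them.

The risk of a false positive appears low, so the work should go ahead as planned. The stated results would justify a confident yes: oligodendrocyte precursors in adult barrel cortex receive functional glutamatergic synapses, acting through AMPA or kainate receptors and most probably the former.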